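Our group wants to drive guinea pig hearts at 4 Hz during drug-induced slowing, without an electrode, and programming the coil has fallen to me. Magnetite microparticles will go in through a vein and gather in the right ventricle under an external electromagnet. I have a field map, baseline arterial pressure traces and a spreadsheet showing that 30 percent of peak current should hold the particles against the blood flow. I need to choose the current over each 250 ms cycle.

The spreadsheet invites me to idle at 30 percent and pulse on top. That would keep the magnetite in place, but I should expect almost no paced beats. The wall seems to respond to sudden deformation, which requires particles to come loose and then accelerate into it. A clump held against it only pushes harder, and a static force calculation misses that difference.

So I will use steady current only during injection and for 30–60 seconds afterward. Then I will give square 40 ms pulses, starting at twice the collection current, with 210 ms at zero between them. I will check the zero with a current probe and use a low-coercivity core so that no appreciable field lingers. Shortening the gap to save particles would also sacrifice capture, so I accept some washout.

I am borrowing these settings from iron particles in rats, and they are unproven for this animal and material. Arterial pressure will tell me whether beats follow the pulses, since the coil distorts the ECG. I should plan for runs lasting seconds.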